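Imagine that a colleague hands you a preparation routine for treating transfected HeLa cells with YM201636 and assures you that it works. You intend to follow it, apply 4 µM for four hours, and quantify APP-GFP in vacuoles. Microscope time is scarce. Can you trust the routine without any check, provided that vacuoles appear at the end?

No. The routine to use is at least three washes with complete medium before dosing, and it does work in transfected HeLa cells, but you still need to look at the dish. The reasons follow from how the signal arises.

Begin with what the cells receive. Ignoring other losses, and expressing each term per volume of medium:

dissolved drug = added drug − precipitated drug.

Your notebook records only the added drug. Yet YM201636 precipitates readily where transfection reagents are present, as seen informally at the bench, so the last term cannot be assumed to be zero.

Next, consider the readout. APP-GFP accumulates mildly in HeLa vacuoles after four hours at just 100 nM. Since 0.1 µM divided by 4 µM is 0.025, a dish retaining 2.5% of your dose could still respond. The presence of vacuoles therefore cannot certify the dose.

Finally, consider what washing can remove. It carries away residual reagent, the probable but unconfirmed culprit. It cannot help if the drug is poorly soluble at 4 µM by itself. The procedure must therefore include both washing and inspection.

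1. Make up the drug in fresh medium untouched by transfection reagent.
2. Take off the old medium and give all wells, controls included, three or more washes with complete medium.
3. Apply the same drug medium to the experimental cells, mock-transfected cells and untransfected cells. Give another mock-transfected well vehicle, so that you can recognise particles from the reagent itself.
4. Examine the wells for precipitate. Finding it over untransfected cells directs you to the stock, dilution or dose.
5. Compare vacuole counts in the dosed mock-transfected and untransfected wells early, before a plateau can make unequal doses look alike.

An ordinary tissue culture microscope will serve for these checks. Do them there, and spend your imaging session on the dishes that pass.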